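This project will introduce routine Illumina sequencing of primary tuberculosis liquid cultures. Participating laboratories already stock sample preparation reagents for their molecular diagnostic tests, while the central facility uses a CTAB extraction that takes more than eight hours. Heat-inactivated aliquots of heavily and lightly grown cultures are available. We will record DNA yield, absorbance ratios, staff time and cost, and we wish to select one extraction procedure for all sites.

We will judge each reagent by sequencing performance. GenoLyse will be included although it denatures DNA, because its purified extracts can still support tagmentation. Xpert buffer will be omitted, because its extracts can fail despite high yields.

Individual cultures will be saline-washed, DNase-treated and split between CTAB and each candidate. GenoLyse samples will receive ten minutes at 95°C and ten minutes at 21,000 × g. We will precipitate 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol for an hour at −20°C. Pellets will be collected for ten minutes at 4°C, washed with 70% ethanol, dried and dissolved in 20 µL of water. Equal-volume AMPure XP clean-up will precede Illumina DNA Prep.

A roughly 600 bp mycobacterial PCR will screen the extracts. Selection will rest on library concentration, fragment size, mapped fraction and median depth at equal read counts. Poor A260/230 alone will exclude nothing. Because existing evidence shows only feasibility, we will report every failure and analyse low-yield cultures separately.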